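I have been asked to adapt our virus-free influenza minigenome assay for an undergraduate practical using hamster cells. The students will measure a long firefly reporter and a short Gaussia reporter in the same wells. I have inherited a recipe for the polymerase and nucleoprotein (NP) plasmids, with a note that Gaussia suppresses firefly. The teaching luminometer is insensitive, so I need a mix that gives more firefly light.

My instinct is more polymerase, but without extra NP that could dim both reporters, firefly especially, while flattering the normalised ratio. Even if NP suffices now, it may not afterwards. I will start by scaling all four support plasmids together. That advice rests on one human cell system, so I will pilot baseline, NP, polymerase and both at equal total DNA, with reporters separate and combined. For the combined wells, I will divide raw firefly by its baseline value. Only a result reproducibly above one gives the students more light.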